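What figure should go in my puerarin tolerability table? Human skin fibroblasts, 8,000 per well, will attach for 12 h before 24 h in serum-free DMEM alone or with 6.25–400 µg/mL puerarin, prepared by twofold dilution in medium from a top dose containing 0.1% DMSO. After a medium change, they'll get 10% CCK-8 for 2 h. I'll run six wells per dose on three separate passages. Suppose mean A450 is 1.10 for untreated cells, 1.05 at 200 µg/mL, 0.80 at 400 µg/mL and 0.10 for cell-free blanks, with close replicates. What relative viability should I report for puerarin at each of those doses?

We first subtract the blank, which leaves 1.00 for untreated cells, 0.95 at 200 µg/mL and 0.70 at 400 µg/mL. Before attributing those drops to puerarin, we should see whether anything else could be as large.

The untreated wells lack DMSO, while the top dose contains 0.1% and the next contains 0.05%. Fibroblasts generally tolerate these levels for 24 hours, with appreciable toxicity usually appearing at around 1% or more. Serum withdrawal may sensitise them somewhat, but we would expect a few percentage points at most, against a drop of 30. A matched vehicle control would be tidy, but is unlikely to change the reading.

Could the assay run out of reagent and compress the differences? With a path length of roughly 0.3 cm and a formazan extinction coefficient near 30,000 per molar per centimetre, a net absorbance of 1.0 represents about 0.1 mM product. We start with roughly 0.5 mM tetrazolium, so most remains, and 1.10 is comfortably within the reader's range. Direct interference from puerarin should also be small, because the medium change removes nearly all of it before CCK-8 is added.

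We also need the dose to be dissolved. The top concentration is about 1 mM, below puerarin's rough aqueous solubility of a few milligrams per millilitre. Reaching it with 0.1% DMSO implies a very concentrated 400 mg/mL stock, if made that way, so we should confirm that the preparation is clear and transfers fully. The final medium itself should hold that amount.

We can report 95% relative viability at 200 µg/mL and 70% at 400 µg/mL, with the standard deviation across the three passages. Label these as blank-corrected CCK-8 viability relative to untreated cells after 24 hours in serum-free medium. If the table needs one tolerated concentration, 200 µg/mL is the highest tested dose with little loss of metabolic signal.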